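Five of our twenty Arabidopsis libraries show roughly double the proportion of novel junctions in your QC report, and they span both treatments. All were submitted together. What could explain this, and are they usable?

They're probably usable, especially for gene counts. Check depth first, because deeper libraries detect more rare junctions. Subsample all twenty equally, and if the gap closes, nothing is wrong.

Otherwise, suspect an extraction or library batch, which can differ within one submission. Compare prep dates, RNA integrity, duplication and intronic reads. Extra intronic signal suggests more unprocessed RNA, while noncanonical, single-read junctions suggest artifacts. Confirm identical alignment settings, with maximum intron length around 6,000 bases, and check accession and harvest records, since genotype and temperature stress alter splicing. If the five have more intronic or transposon RNA, screen all twenty with EASTR and recount, since aligners can invent reproducible junctions between nearby repeats. In Arabidopsis, that may explain only a little.

Keep the five if they cluster with their treatments on PCA, adding a batch term if you find one. For splicing, require junction support across replicates and compare results with and without them. Remake only clear outliers.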